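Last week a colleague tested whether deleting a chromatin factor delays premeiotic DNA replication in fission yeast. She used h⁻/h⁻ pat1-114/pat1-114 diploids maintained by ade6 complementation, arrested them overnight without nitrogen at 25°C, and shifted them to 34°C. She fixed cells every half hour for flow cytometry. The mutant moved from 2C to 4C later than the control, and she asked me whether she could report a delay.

Reading bulk DNA profiles from ade6-selected diploids is the usual approach, and it misleads when the parents are standard h⁺ and h⁻ strains. Some cells express only one mating type and should remain at 2C, while others mate and inflate higher peaks. That situation calls for nonswitching H1Δ17 mat1-P and mat1-M parents, with a different selected antibiotic marker linked to each allele.

Her cells, however, are h⁻/h⁻ and enter meiosis through Pat1 inactivation, which bypasses mating-type control. She should gate single cells, compare replicate time courses as usual, and report a reproducible delay as applying to Pat1-induced meiosis.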